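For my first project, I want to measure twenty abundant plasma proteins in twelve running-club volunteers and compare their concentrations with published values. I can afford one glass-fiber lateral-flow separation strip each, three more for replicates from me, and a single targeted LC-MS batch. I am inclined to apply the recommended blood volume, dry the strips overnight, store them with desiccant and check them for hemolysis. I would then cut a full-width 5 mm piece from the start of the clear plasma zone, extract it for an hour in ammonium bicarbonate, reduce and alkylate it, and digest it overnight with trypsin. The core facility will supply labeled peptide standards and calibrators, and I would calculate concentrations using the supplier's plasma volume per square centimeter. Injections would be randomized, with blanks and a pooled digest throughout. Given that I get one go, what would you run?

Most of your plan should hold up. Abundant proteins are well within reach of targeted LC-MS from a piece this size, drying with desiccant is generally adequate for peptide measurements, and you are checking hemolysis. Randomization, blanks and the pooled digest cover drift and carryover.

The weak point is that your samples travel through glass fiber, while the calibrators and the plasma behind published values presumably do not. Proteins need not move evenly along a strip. So is the piece beside the red cells typical of the rest? Principles raise that question but cannot give the direction or size of any error. Experiments suggest, on limited evidence, that the first 5 mm can yield nearly twice as much protein per area as plasma farther out, with proteins generally following the same trend. Your concentrations could all read high, while hemolysis checks, labeled peptides and identically cut replicates looked fine.

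I would discard that section and extract one full-width piece from 5 to 20 mm beyond the red-cell edge, staying within the plasma zone. Measure its area, scale the buffer and trypsin, and keep its position identical for everyone. Since devices differ, digest the discarded sections from your own three strips separately and compare yield per area before normalization. Also run liquid plasma from that same blood collection to calibrate the window's volume. The rest of your workflow can stay, with comparisons to published values limited to proteins that recover consistently.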